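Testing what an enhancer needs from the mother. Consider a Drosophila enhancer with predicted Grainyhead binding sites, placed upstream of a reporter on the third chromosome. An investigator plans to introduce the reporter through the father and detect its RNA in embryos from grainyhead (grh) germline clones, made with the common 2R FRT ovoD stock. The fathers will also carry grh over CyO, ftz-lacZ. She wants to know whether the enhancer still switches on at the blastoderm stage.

The pairing of grh with that particular ovoD chromosome is what stops this design. The combination is zygotically lethal, so the intended mothers never appear. The transgene may be inserted in grh, although the cause remains unsettled.

Mark the clones with fluorescence instead. Induce FLP recombination in females carrying FRT42D grh opposite FRT42D with a maternally expressed GFP, and mate them to reporter males that carry no GFP. Eggs from heterozygous germ cells glow, whereas eggs from mutant clones do not. Collect the latter by hand while they are alive, then fix them. Because the harvest is small, detect several transcripts in each embryo.

The paternal balancer needs attention too. Half the embryos should inherit it, yet far fewer seem to show ftz-lacZ stripes when the mother supplies no grh. An unstriped embryo may therefore have a working paternal gene. Stain dark and glowing siblings of equal stage in parallel, and trust the marker only if roughly half of each set is striped. Otherwise, describe the enhancer's response to maternal loss and leave zygotic genotype unassigned.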